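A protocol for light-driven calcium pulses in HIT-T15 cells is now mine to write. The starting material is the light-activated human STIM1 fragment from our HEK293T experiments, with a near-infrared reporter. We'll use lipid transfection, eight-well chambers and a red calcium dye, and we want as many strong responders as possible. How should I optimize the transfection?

I need to decide what to score, because the protein that I'm adding only switches on machinery already in the cell. Output in such systems depends on proportions, so maximizing the switch can overshoot. Here the machinery is endogenous Orai, and scoring wells by reporter glow could steer me toward poor calcium signals and make the tool seem useless.

HIT-T15 is known to behave this way: dim cells tend to outperform bright ones, although the same actuator works in virtually all expressing HEK293T cells. Too much actuator per channel is the probable, unproven explanation. With matching Orai co-expressed, expression level matters little.

I'll therefore score calcium, comparing the fragment alone against fragment plus human Orai1 on a single transcript. I'll include every positive cell, take an unstimulated baseline, and plot the fractional change at around 100 seconds against brightness. Provided that Orai1 restores the bright cells, the protocol will specify that construct at a modest dose, with a flat plot counting as success.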